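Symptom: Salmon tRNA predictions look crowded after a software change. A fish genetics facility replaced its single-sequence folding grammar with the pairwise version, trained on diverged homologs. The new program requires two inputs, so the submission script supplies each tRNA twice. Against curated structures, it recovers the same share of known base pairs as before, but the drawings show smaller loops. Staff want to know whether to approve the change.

Likely cause: The grammar has probably learned to associate conservation with pairing. A duplicated input is conserved everywhere, which invites false pairs.

Check: Unchanged sensitivity (correct/reference pairs) hides this fault. Calculate positive predictive value (correct/predicted pairs) for both versions, trained on the same structures. A drop with flat sensitivity indicates overcalling. It may approach ten points, but evidence across models is thin, so measure yours.

Fix: Stop duplicating inputs. Supply a homolog of about 55–80% identity, or return to single-sequence folding when none is available.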